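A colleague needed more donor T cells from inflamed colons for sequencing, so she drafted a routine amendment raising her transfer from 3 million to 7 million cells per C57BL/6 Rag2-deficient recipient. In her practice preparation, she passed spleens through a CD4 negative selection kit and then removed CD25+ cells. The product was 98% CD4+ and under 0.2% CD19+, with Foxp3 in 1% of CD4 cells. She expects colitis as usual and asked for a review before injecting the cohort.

Regulatory T cells are rebuilt after transfer, so the outcome depends on the absolute numbers and kinds of cells injected as well as their starting ratio. A larger dose can prevent colitis when it brings together roughly 6 million conventional CD4 cells, a small residue of CD25−Foxp3+ cells and a substantial B cell population, for which 10 million is enough. That is the risk when CD25-depleted whole spleen is raised from 20 million to 40 million cells.

Her inoculum meets the first two conditions. However, she purifies CD4 cells, and 7 million multiplied by 0.002 gives at most 14,000 B cells per mouse. Rag2-deficient recipients have no mature B cells of their own. The B cell support that converted Tregs need in order to accumulate is therefore missing. Purified CD4 transfers remain colitogenic at 6–10 million cells, and her expectation is sound.

She can proceed in the ordinary way.

1. She should count viable cells and repeat her usual purity stain on the day, to confirm that the real preparation matches the practice one.
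2. She should inject the planned 7 million cells by her established route, and record starting weights.
3. As with any dose change, she should keep a few recipients at the old dose. These will also show whether injecting more cells actually improves her recovery from the colon.
4. She should monitor weight, stool and general condition under her approved humane endpoints, allowing for the possibility of earlier onset.
5. She should harvest on her usual schedule and fix a piece of each colon, so that every sequencing sample has a matching histology score.

There is no reason to cap her dose at 3 million or to obtain reporter donors to sort out the remaining Foxp3+ cells. The increase can go ahead as she proposed.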